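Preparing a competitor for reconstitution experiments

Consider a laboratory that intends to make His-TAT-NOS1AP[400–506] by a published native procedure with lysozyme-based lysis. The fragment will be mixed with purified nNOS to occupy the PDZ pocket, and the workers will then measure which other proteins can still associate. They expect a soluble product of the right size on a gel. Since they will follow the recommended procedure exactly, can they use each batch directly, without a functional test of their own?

The usual practice is to approve a batch from its gel, perhaps adding a pulldown, but neither shows that the PDZ pocket is occupied. The fragment can hold nNOS through its strong ExF anchor while its weaker terminal motif performs badly. Material from a denaturing protocol illustrates the gap: it is about thirtyfold worse at pocket competition, yet only about threefold worse in a no-wash pulldown.

Native purification is the right choice, and the batch should still be accepted on occupancy. A gel, for example, would scarcely reveal the loss of a few terminal residues.

Begin by copying the working protocol completely, including its buffers. Its advantage has been established for the whole procedure and cannot be assigned to lysozyme alone. Clarify the product and measure its soluble concentration.

Next, titrate the current batch of His-nNOS[1–155] into a fluorescein-labelled pocket peptide. Use fluorescence polarization to obtain the probe's dissociation constant, Kp, and its free and fully bound signals.

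Then titrate the fragment against 1 µM probe and 4 µM nNOS. Convert the readings to anisotropy and calculate the fraction of probe bound, f, correcting for any change in brightness on binding. With all concentrations in micromolar, free nNOS is R = Kp × f / (1 − f), and fragment-occupied pocket is B = 4 − R − (1 × f). At total fragment concentration C, the competition constant is Kc = R × (C − B) / B. Fit a single Kc across the curve.

Expect a value around 1 µM. A Kc above the fragment's overall dissociation constant is not by itself evidence of damage; the proper benchmark is native material of the same construct in the same assay.

Keep aliquots of the first satisfactory batch for that purpose. Use later batches when their competition matches it, and remake any that fall far short.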